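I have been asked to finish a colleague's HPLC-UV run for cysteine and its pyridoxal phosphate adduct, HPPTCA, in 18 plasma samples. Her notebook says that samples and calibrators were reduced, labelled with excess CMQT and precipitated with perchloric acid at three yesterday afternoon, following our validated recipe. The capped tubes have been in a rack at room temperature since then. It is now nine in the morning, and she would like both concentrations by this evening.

Do these need more time? Freshly acidified tubes would, because leftover CMQT labels HPPTCA only slowly once acid is added. Its peak climbs for about five hours at room temperature while cysteine barely moves, so an early injection reads low.

These tubes, however, have stood for eighteen hours with acid and excess reagent, and so have the calibrators. The peak holds for at least 48 hours after levelling off, which covers all of today's run. I will centrifuge now, inject the supernatants and read the concentrations from the calibration line as usual.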